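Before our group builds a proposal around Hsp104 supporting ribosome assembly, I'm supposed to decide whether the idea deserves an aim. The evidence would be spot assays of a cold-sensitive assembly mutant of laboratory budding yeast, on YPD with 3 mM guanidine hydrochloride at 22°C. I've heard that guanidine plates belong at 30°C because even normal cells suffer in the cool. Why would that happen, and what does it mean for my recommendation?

The cause is unsettled, but the effect is clear. On rich agar at about 22°C, 3 mM guanidine inhibits wild-type laboratory yeast and can abolish colony growth, whereas at 30°C it does very little. One possibility is that it inhibits ergosterol synthesis, and another is that cold cells accumulate more drug. Poor uptake of auxotrophic nutrients doesn't explain it, since prototrophs suffer too. Nor can I read it as a need for Hsp104, which is dispensable for normal growth.

So a blank row at 22°C would be no foundation for an aim. Warming the plates helps whichever cause is right. I'll start by pouring YPD with and without 3 mM drug from a water stock, spotting serial dilutions of mutant and parent on both, and incubating them together at 30°C. Each strain gets compared with its untreated self.

Our mutant's defect shows in the cold, however, so part of the work has to stay there. For that I'll spot one wild-type culture on a single batch of 0 and 3 mM plates at both 22°C and 30°C. Inhibition at both would send me to check the stock and strain, and none would let me keep 3 mM. I expect only the cool drug plate to suffer.

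The first thing to try then is 0, 0.5, 1, 2 and 3 mM at 22°C, at the density I'll really be spotting. I'll take the highest dose that leaves the parent nearly normal and check that it still inhibits Hsp104, say by curing a prion at that temperature. There may be no dose that does both.

The proposal should therefore rest on genetics. I'll compare the parent, the assembly mutant, an HSP104 deletion and the double mutant on plain YPD at 22°C, and recommend the aim only if the double grows clearly worse than the two single mutants predict.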